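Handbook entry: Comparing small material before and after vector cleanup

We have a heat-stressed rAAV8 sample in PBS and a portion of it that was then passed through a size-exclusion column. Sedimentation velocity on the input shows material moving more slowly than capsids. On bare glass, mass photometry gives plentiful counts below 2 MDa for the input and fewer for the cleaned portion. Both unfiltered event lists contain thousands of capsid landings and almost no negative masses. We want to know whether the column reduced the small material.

Broad low-mass counts can mislead when capsids repeatedly bind to glass and leave it, particularly when one sample sticks better than another. That behavior produces a negative capsid peak and a negative low-mass spread. Here, both unfiltered lists are almost free of negative events, so the capsids are staying down in both samples. Make the ordinary comparison.

1. Run a PBS blank with the same acquisition settings, because buffer and instrument noise still contribute some counts.
2. Choose one window between the reliable detection limit and 2 MDa, and apply it to both samples so that the counts cover the same sizes.
3. Subtract the blank's counts for an equal recording time. This is adequate because there is no sign of background from reversible capsid contact.
4. Divide the remainder by the number of capsid landings, since the column dilutes the sample.
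5. Repeat with fresh drops to establish the scatter. If the decrease exceeds it, report less small material per capsid after cleanup. The sedimentation result independently supports the presence of real small species in the input.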